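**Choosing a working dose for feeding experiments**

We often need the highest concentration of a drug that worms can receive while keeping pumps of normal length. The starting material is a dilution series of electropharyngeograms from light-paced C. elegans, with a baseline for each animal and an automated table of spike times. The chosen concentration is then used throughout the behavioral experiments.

1. Use 1 Hz trains, omitting pumps one to five. Rapid pacing can compress differences in duration.
2. Never approve a dose on E-to-R alone. That interval closes when the corpus repolarizes, while the terminal bulb is still contracting. The L-type blocker nemadipine-A can prolong paced wild-type pumps yet pass this test.
3. Code the files and pick r by hand, because automatic detection is unreliable. This small, recurring spike follows R, shares its sign, and marks terminal bulb repolarization. Scan right up to the following pump, or you may lose the most delayed spikes.
4. Compute t(r) − t(E) to cover the whole pump. Assess each animal's change from baseline, allowing for either direction.
5. Leave doubtful r times blank and list the fraction scored at each dose. Filling in R would conceal lengthening.
6. Choose the highest dose whose full duration stays within your preset tolerance.
7. Confirm that dose by filming grinder travel from onset to its furthest point. Evidence for hidden lengthening is thin and labs disagree, so it needs checking under our conditions.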